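How far can a borrowed number be trusted? Experience in other organisms says that gene editing collapses when the repair template matches DNA far from the cut. In the parasite Plasmodium knowlesi, edited survivors remain common, probably because cut cells must use the template or die.

Likewise, expectations from cloudy broth suggest that clear agar around a swimming Bradyrhizobium colony holds few bacteria. It can hold a hundred times the prediction, possibly in part because hazy agar conceals cells. Both estimates assume that the new case resembles the old.

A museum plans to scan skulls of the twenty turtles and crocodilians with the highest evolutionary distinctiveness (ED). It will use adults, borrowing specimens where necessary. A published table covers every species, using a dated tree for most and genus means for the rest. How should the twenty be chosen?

Sequenced species supply the expectation here, as other organisms and broth did above, and probably represent their missing relatives imperfectly. The direction must be learned separately: genus means can run about 40% high, which would spend scans on undistinguished species. Labs disagree about imputation errors, so check this clade.

Do not let imputed and tree-derived scores compete as equals. Fix the topology of the best-sampled dated phylogeny, constrain missing species to their genera, and sample complete trees. Recalculate ED on each, compare old and new values for both groups, and scan the twenty with the highest medians.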